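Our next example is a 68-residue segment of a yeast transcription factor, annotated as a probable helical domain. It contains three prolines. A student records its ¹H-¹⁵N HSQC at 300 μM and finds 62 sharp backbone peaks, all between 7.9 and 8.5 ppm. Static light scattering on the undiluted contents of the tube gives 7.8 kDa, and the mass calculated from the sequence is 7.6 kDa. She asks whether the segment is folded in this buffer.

Ordinarily we read such a narrow spread of amide shifts as disorder. The weakness of that reading is that we see only what moves quickly. When folded molecules clump together, their core signals broaden away and their floppy parts remain, imitating a random coil. Where that is possible, you repeat the spectrum near 20 μM, with CHAPS up to about 10 mM, before deciding anything. You also check binding without detergent by watching a labeled partner.

But look at her light scattering. At the very concentration used for NMR, the particles weigh what one chain weighs. There are no large assemblies in which a folded population could hide. Her peak count agrees, since 68 minus three minus one is 64, and she sees 62.

So the ordinary reading stands, and a detergent series would only cost her instrument time. She should report that the segment is largely disordered in this buffer. Then she can ask whether the construct cuts the domain short, or whether folding requires a cofactor or partner.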